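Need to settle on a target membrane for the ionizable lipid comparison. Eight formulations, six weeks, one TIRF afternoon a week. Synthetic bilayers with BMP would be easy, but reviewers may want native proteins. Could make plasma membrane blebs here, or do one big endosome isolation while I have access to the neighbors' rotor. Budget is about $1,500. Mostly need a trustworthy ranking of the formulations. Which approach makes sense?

Use synthetic BMP bilayers for the ranking. With only six afternoons, you need a target that is the same every week, and ionizable lipid fusion is driven largely by pH and anionic lipids. One big endosome isolation is unlikely to cover six weeks, since I would only count on about two at 4 °C and freezing can leave membranes that dock particles but no longer fuse. Blebs have the wrong lipid composition and vary between preps.

1. Start with roughly 50:20:20:10 DOPC:DOPE:BMP:cholesterol by mole. Buy single lots, which should fit your budget, and extrude fresh vesicles weekly.
2. Spend week one checking fluidity by FRAP and settling the trigger, starting with a drop from pH 7.4 to 5.5.
3. In weeks two to five, run all eight formulations each afternoon in randomized order using multichannel slides. If that is too many, run four plus a shared reference, which gives two replicates each.
4. Score the fraction of docked particles that fuse and their waiting times, with a pH 7.4 control. Match particle age and dye loading, and report overlapping results as ties.
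5. Keep week six for repeats, or test the best and worst formulations on freshly isolated endosomes to address reviewers.

If the rotor is only available now, refrigerate the endosomes and move that comparison into the next two weeks. Run the formulations on the same day, with a reference to confirm that the prep supports lipid nanoparticle fusion. Blebs are the better choice only if your question involves a cell surface receptor. Since lipid mixing does not prove cargo release, a simple cell expression assay would also strengthen the ranking.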